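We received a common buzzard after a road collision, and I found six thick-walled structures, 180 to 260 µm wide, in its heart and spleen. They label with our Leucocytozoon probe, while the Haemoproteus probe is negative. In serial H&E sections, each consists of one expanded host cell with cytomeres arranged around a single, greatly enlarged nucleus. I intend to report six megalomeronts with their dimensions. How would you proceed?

Go ahead and report six megalomeronts. The enlarged nucleus you describe is the central body, and finding it within one parasitized host cell establishes this stage in Leucocytozoon.

Staging becomes doubtful when a large, walled mass shows no central body. Numerous ordinary meronts lodged in a vessel can then look like one encapsulated parasite, and it takes smooth muscle actin staining, together with a lining, luminal erythrocytes and branches, to recognize the vessel. Your serial sections already place each parasite in a single cell, so that extra work is unnecessary.

Follow each structure through the series so that you count it only once. At the level where its profile is largest, measure the longest diameter and the one perpendicular to it with a calibrated scale, and state whether you included the wall. Photograph a level that shows the central body clearly. List the measurements by organ, describe any inflammation, necrosis, hemorrhage or rupture, and cite the probe results as your evidence for the genus.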